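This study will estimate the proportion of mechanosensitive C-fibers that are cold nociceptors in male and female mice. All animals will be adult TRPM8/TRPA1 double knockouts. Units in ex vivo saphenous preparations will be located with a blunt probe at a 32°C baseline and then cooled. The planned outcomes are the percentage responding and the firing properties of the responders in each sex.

Sampling by probe becomes a concern when the aim is total residual cold sensitivity in mice lacking TRPM8 alone. There it can leave out a mechanosensitive class that fires strongly from about 32°C and adapts quickly. Our animals also lack TRPA1, and the cold-sensitive fields that ice locates in double knockouts do not show that pattern. Our question is also confined to mechanosensitive cold nociceptors, which a mechanical search suits. The standard procedure therefore applies.

1. We will split filaments until individual C-fibers can be distinguished, locate their receptive fields with the probe and confirm their class by conduction velocity. Units will be enrolled before cooling, so that their cold responses cannot influence inclusion.

2. We will isolate each field with a ring and confirm that the spikes come from a single unit.

3. We will cool the field from 32°C to about 7°C over 60 seconds, recording temperature alongside the spikes. Baseline, ramp and search effort will be the same for both sexes.

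4. We will score a unit as responsive when it fires more than three spikes during cooling.

5. For each sex, we will divide responders by all mechanically located C-fibers tested and multiply by 100. Both counts will be reported, together with the number of animals.

6. For each responder, we will measure total spikes, peak rate, threshold temperature and the share of spikes in seconds 16–60. Comparisons between sexes will allow for several fibers coming from one mouse.

Conclusions will refer to mechanosensitive saphenous C-fibers of double knockouts at this baseline. We will go ahead with the mechanical survey as designed, without adding an ice search.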